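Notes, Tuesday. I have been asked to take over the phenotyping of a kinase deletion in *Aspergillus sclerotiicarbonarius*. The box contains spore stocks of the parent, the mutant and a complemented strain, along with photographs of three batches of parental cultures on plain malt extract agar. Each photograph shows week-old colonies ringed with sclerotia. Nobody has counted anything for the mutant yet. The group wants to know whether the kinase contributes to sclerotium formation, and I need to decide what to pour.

My first question is whether the parent gives me anything to lose. With the common laboratory strain of *A. niger*, it would not: ordinary plates carry essentially no sclerotia, so defective mutants resemble their parent. There I would need malt extract agar with 1% Triton X-100 to bring the trait out. But these photographs show my parent making sclerotia on plain agar, batch after batch. I can use that medium as it is. Detergent would only add a possible growth stress and a response that I would have to validate in this species.

1. I will pour plain malt extract agar to the group's existing recipe, using one batch for all three strains in each run.
2. I will prepare fresh conidial suspensions, count them and inoculate equal numbers in the way the photographed cultures were started, with several plates per strain.
3. I will keep the temperature and lighting that the group already uses, and mix the strains across incubator shelves.
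4. After a week, I will count sclerotia under the stereomicroscope with the strain labels covered. I will look again at two weeks, in case the mutant is merely late.
5. For each plate, I will divide the sclerotia on well-separated colonies by the number of those colonies, and note density and the fraction bearing any.
6. I will measure colony diameters, so that I do not mistake general sickness for a specific developmental defect.
7. I will do three independent runs and compare strains within each, since plates from one run share their conditions.

If the mutant grows adequately, consistently makes fewer sclerotia than the parent, and recovers on complementation, I can conclude that the kinase contributes to their formation on this medium. I will book the autoclave for plain agar tomorrow.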